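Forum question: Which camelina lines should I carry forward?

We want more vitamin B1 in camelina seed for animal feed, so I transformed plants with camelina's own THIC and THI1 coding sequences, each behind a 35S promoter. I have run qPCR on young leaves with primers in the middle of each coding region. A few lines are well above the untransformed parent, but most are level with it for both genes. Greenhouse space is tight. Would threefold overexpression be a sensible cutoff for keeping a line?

Best answer: Don't apply any cutoff to that assay, because it adds native and introduced transcripts together. Arabidopsis with both transgenes can look like wild type on those totals yet hold over ten times the free thiamin. Its own copies appear to be turned down: THIC through a riboswitch sensing thiamin pyrophosphate (TPP), and THI1, which has none, by an unknown route. The evidence is limited and indirect, so check it in camelina.

1. For each gene, add primers targeting a transcribed stretch unique to your construct. The parent must give no signal.
2. Express that signal relative to a weak, confirmed overexpressor, and totals relative to the parent. Don't subtract across these scales. A native-only untranslated region will test repression directly.
3. Measure free thiamin, its monophosphate and TPP by LC–MS/MS, harvesting alongside the RNA at a fixed hour. Report free thiamin separately from their molar sum, total B1.
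4. Assay seed too, since leaves may not predict it.

Meanwhile, keep the ordinary-looking lines. Suspect silencing where construct transcript is missing and metabolites match the parent.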